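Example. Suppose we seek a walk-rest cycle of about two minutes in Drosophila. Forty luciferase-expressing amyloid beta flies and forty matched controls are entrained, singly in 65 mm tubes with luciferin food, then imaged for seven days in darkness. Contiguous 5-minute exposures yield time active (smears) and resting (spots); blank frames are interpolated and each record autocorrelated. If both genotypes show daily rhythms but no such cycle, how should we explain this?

The recording is too slow to resolve a two-minute cycle, so its absence tells us nothing about whether either genotype has one.

Resolving a cycle requires more than two samples per period. With one frame every five minutes, the shortest period we can identify is about ten minutes. Each exposure also sums roughly two and a half of the proposed cycles, so a fly alternating between walking and resting leaves much the same mixture of smear and spot in every frame, with the order of events lost. A very regular cycle could leave a weak alias near ten minutes, but ordinary variation in bout length would wash that out. Interpolation cannot recover the missing timing, and neither can adding flies or days.

We might also wonder whether faint smears are too noisy a measure of movement to trust at all. For daily rhythms, however, there are 288 frames per cycle and seven cycles per fly, so frame-to-frame errors largely average out. Both genotypes are scored in the same way, and both show the rhythm. That finding stands.

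To look for the short cycle, film the flies under infrared illumination at about one frame per second, track their positions, and autocorrelate speed or walk-rest state over lags of seconds to several minutes. Analyse each fly separately, in windows within its active periods, before comparing the amyloid beta flies with the controls.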